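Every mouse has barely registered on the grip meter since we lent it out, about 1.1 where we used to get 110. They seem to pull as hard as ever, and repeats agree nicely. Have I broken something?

Almost certainly not. The meter has probably been switched from grams-force to newtons: 110 gf is 1.08 N, which is just what you're seeing. Look at the unit symbol on the display and change it back with the units button or setup menu.

To confirm, zero the meter and apply a 100 g weight along its measuring axis. It should read about 0.98 N or 100 gf. If it doesn't, ask the borrowers whether they recalibrated it, and follow the manual's calibration procedure. While you're there, check that it is still set to capture peak force.

The readings you've already taken are usable. Multiply them by 102 to get grams-force, and note the conversion in your records.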